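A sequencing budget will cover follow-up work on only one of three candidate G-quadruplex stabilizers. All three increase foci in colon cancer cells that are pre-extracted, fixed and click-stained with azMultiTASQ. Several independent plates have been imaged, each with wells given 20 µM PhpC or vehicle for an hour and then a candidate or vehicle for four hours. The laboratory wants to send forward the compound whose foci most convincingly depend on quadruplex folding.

The choice depends on separating the sources of each count. Let vehicle-treated cells average b foci, and let a candidate add d. Let PhpC alone add a, while leaving a fraction s of the candidate's effect. In this simple model, the four means are:

Vehicle: V = b
Candidate: L = b + d
PhpC: P = b + a
Both: PL = b + a + sd

Suppression means s < 1. Yet the obvious comparison gives PL − L = a − (1 − s)d, which is negative only when PhpC prevents more foci than it adds. With this staining, a can be large: PhpC alone may bring nuclear counts to about one and a half times baseline, and cytoplasmic counts to four or five times. Even a fully suppressed candidate could show no drop and be rejected.

Each candidate must therefore be measured from the appropriate background.

1. Count nuclei and cytoplasm separately, omitting nucleoli and using fixed thresholds within each plate. Verify that dense foci are still resolved, since a counting ceiling imitates suppression.

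2. Calculate the four means for each plate, and report P/V. The evidence for a rise is thin and its cause is unknown, so use the measured value.

3. Retain candidates whose L/V clearly exceeds one.

4. Calculate R = (PL/P)/(L/V) for each plate, and test whether log R lies below zero across plates.

5. Check that PL − P is smaller than L − V. This is necessary because PL/P = 1 + sd/(b + a), which falls as a grows even when s = 1. The differences remove a, giving s = (PL − P)/(L − V).

6. Favor the candidate for which both R and s are most consistently below one. Failure does not prove independence from folding, because weakly binding PhpC may be overwhelmed. Retest such compounds at their lowest reliably active dose.

7. Before paying for sequencing, repeat the four conditions with γH2AX and look for a smaller induced rise there too.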